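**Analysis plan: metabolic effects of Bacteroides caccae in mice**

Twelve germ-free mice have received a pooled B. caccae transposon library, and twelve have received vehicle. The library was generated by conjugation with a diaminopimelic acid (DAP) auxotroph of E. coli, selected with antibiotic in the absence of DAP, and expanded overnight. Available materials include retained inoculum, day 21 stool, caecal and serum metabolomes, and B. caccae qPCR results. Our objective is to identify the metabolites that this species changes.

We will first screen every mouse and the expanded inoculum for the conjugation donor. It can survive this selection and establish in germ-free animals, although the likelihood is uncertain. Neither B. caccae qPCR nor sterile vehicle controls would expose it.

Inoculum will be plated in air on media with and without DAP. Independently of that result, stool DNA will undergo shotgun taxonomic profiling beside vehicle samples, extraction blanks and a donor-spiked sample. E. coli signals will require confirmation by donor-specific markers and culture.

Metabolite comparisons will then be reported according to these rules:

- If B. caccae alone is detected, we will report monocolonisation and the detection limit.
- If donor is confirmed, we will describe a mixed exposure and give both loads, calculated as genome-size-corrected read fractions multiplied by flow-cytometric cells per gram.
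- If testing fails, we will refer to "mice given the library" and state that carryover was not excluded.

Should donor be present, key differences, especially in acetate, formate, lactate, succinate, ethanol or ethanolamine, will be retested with pure wild-type B. caccae, even if they do not track donor load.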